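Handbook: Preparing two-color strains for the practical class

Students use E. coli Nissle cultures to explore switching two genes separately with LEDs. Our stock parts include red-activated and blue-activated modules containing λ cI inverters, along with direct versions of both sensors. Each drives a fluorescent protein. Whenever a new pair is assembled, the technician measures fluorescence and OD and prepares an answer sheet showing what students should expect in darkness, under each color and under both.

These readings arise from regulators as well as reporters. An inverter produces most cI while its reporter is off, so copying single-module results onto the sheet, even with an allowance for burden, can mislead.

1. Tabulate cI for all four conditions first. Provisionally expect a dimmer partner wherever cI is high, even if its promoter has no designed cI site.
2. Avoid pairing two cI inverters. They share one repressor pool, so either output needs both lights for strong expression.
3. Read both reporters across both intensities, including zero and dim settings. Red sensors can be very sensitive and may respond to strong blue.
4. With the partner induced, divide its background-corrected fluorescence per OD when the inverter's output is on by that when it is off. Above one suggests repressor-associated suppression, and below one suggests burden. Near one can mean independence or cancellation.
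5. Repeat using the direct version of the inverted sensor. Loss of the dependence implicates the inverter. Expect a reversed response and possibly severalfold less output, so burden is not matched.
6. Write the sheet from your measurements, because evidence is sparse and some pairings show no suppression.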